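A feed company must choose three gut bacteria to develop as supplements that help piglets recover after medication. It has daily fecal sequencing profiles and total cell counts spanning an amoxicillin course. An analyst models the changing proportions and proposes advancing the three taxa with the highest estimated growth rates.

**What should be calculated before shortlisting?** Find the variance of total counts divided by their mean. Values around 1 or greater signal trouble.

**Would such a value undermine the proposal?** Yes. Log-ratio and absolute Lotka-Volterra fits could rank growth in unrelated orders, although load multiplies only interactions. Those remain fairly comparable, and amoxicillin responses remain most comparable.

**What should guide selection instead?** Favor strong drug responses, then interactions. Because evidence for this ordering is slim, refit using proportions times scaled counts, subtract the reference taxon's coefficients, and check each class's correlation between fits.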